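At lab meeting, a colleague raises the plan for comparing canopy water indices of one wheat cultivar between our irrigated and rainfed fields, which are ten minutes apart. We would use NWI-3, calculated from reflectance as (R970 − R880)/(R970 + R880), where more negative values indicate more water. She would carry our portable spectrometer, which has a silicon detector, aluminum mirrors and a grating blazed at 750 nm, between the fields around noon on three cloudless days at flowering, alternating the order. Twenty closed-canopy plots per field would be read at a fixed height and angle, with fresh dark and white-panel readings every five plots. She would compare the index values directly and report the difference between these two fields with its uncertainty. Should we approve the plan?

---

The question is whether anything other than the canopy could shift 970 nm relative to 880 nm differently in the two fields. The index is small, so a modest spectral tilt could matter.

The detector is my first suspect, because silicon's sensitivity near 970 nm changes with temperature, and the instrument may warm as she carries it. However, reflectance is calculated against a white panel read every five plots, with a fresh dark reading. Only drift within those few minutes survives, and alternating the order helps keep it from favouring one field. The same referencing cancels aluminum's reflectance dip in the near infrared and the grating's falling efficiency beyond its blaze wavelength.

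Polarization would not cancel that way, since gratings are sensitive to it and leaf glare is polarized while the panel's light largely is not. But at both wavelengths, a closed wheat canopy returns mostly multiply scattered, weakly polarized light. With a fixed viewing angle and similar sun positions, I would expect little differential error.

Atmospheric water vapour absorbs near 970 nm, and the irrigated field may be more humid. Yet the local panel sees sunlight that has crossed the same atmosphere, and the path from canopy to sensor is very short. Wet soil could also mimic a wetter crop, but the closed canopies largely hide it. Greater biomass under irrigation could affect the index, although that is part of the canopy water signal she intends to measure.

Finally, twenty plots in one field do not replicate an irrigation treatment. That would undermine a general claim about irrigation, but she proposes only to report the difference between these two fields, with its uncertainty, which this sampling supports.

None of these objections holds up well against her protocol, and closed wheat canopies under clear midday skies are the conditions this index suits. I am confident in the comparison, so yes, approve the plan as written.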